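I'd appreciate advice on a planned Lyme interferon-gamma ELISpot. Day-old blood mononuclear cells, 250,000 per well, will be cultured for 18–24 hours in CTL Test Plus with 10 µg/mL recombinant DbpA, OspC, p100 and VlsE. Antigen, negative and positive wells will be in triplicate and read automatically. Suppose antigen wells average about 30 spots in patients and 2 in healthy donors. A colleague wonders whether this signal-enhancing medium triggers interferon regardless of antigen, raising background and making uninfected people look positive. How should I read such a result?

Your colleague's idea makes a prediction that your own design tests. If the medium triggered interferon regardless of antigen, it would do so in healthy donors' cells too, since they sit in the same medium for the same time. Their antigen wells average only 2 spots, which caps the combined contribution of the medium and any general stimulant in the recombinant proteins at about that level. Explaining the patient result would take roughly fifteen times as much.

A narrower possibility is that patients' cells are already activated and respond to the medium when healthy cells do not. Your negative wells answer that directly, provided they contain the same medium. They would have to approach 30 spots to erase the finding, whereas unstimulated overnight cultures usually give only a few. Subtract each person's own background, and check that the positive wells show comparable responsiveness in both groups, since day-old cells can lose function.

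With the expected low negative wells, I would read this as a real antigen-dependent response in the patients, amounting to about 28 extra spots per well, or roughly 110 per million cells. The medium may amplify that response, but it is not making your healthy donors look positive as a group. The result is consistent with T cell recognition of Borrelia proteins, although it does not distinguish active from past infection, and any diagnostic cutoff would have to come from the spread of individual results.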